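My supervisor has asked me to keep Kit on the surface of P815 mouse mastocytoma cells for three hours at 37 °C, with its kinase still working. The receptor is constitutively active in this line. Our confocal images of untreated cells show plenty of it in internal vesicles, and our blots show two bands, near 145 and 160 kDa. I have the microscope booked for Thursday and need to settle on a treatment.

I should add 50 µM Pitstop 2 and 1 µg/mL fresh, light-protected filipin at the same moment and leave both in throughout. Pitstop 2 by itself is tempting, since Kit normally enters by clathrin. But the displaced receptor seems to take a raft route instead and gets degraded, so I could be short of Kit by hour three. Filipin closes that second entrance. PKC412 is no use to me because it silences the kinase.

I cannot assume this will work, as the rescue evidence is only qualitative and other groups' experience varies. I will run DMSO, each drug singly and the pair, with matched samples for imaging and blotting.

I need to see Kit at the cell rim, and I need the upper, mature band to hold up. I will divide that band by p85 and compare it with DMSO, expecting a drop with Pitstop 2 and recovery with both drugs. If it stays low, I will titrate filipin, watch for leaky membranes and consider whether serum is soaking up the compounds.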